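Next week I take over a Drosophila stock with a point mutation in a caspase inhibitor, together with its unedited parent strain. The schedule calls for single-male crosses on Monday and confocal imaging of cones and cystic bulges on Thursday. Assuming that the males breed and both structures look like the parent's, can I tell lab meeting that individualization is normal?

I must first compare mature cysts from both strains by electron microscopy. Breeding males with tidy cones and big bulges can have about half their cysts defective, though only one mutant is known to do so. In at least two to three testes per strain, I'll choose central cysts with differentiated mitochondrial derivatives, scoring membranes around all 64 spermatids and, separately, retained cytoplasm. A clear excess of either fault means a defect. Otherwise, I'll give counts and report no large defect detected. Until then, lab meeting hears only about fertility and cones.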